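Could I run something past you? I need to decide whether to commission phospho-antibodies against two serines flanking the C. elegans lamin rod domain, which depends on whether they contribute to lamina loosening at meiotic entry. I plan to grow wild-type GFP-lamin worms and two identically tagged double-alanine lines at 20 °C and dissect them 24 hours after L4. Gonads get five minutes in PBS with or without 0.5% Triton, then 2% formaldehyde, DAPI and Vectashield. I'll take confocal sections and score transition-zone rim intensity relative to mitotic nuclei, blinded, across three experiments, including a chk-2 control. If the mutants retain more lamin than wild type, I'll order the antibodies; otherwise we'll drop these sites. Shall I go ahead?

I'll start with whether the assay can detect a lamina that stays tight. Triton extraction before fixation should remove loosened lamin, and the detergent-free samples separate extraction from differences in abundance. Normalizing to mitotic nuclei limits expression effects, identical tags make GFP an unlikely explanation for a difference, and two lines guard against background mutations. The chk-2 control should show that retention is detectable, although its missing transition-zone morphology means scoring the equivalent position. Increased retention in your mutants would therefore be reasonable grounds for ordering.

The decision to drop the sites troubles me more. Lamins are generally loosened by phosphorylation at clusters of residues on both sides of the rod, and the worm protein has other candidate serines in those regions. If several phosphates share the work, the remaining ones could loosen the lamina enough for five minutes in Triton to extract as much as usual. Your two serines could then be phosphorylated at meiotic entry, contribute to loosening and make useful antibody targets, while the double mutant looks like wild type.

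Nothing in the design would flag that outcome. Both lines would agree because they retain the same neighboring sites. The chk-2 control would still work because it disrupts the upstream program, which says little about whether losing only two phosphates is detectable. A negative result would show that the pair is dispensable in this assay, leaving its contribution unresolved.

Is there a way to see partial loosening that doesn't depend on detergent? More mutants scored by extraction would still be judged by whether lamin crosses the threshold for washing out. In an intact nucleus, however, lamin that is held less tightly should tend to shift from the rim into the nucleoplasm, and that balance could change by degrees. A mutant might hold extra lamin at the rim yet still lose it in Triton. I can't be sure yours will, but you are already preparing the untreated gonads needed to look.

I would go ahead with that as a second main readout. In single equatorial planes of unextracted gonads, measure the background-subtracted rim-to-interior ratio, and divide the transition-zone mean by the mitotic mean for each gonad. Confirm that wild type falls below 1, then compare genotypes with gonads as replicates. Order the antibodies if both lines show a smaller fall or greater detergent resistance. If both readouts look normal, defer the order and record no detectable effect, which still leaves room for a role shared with other sites.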